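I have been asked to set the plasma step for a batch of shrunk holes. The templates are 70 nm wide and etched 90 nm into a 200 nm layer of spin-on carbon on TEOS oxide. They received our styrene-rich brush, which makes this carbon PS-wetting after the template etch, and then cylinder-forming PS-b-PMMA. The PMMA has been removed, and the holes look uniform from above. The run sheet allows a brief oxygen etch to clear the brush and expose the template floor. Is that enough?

The amount of polymer under a shrunk hole depends on which block wets the floor and which wets the walls. Thick residue becomes a concern when PS-wetting carbon walls stand on exposed TEOS oxide, which can stay PMMA-wetting despite a styrene-rich brush. Such a floor gathers its own PMMA layer, and the attached PS blocks form a plug tens of nanometers thick below the cylinder.

Our templates stop 90 nm into a 200 nm film, so 110 nm of carbon still covers the oxide. The copolymer never touches TEOS. Floor and walls are the same brushed carbon, already known to prefer PS, and nothing at the bottom will draw down a PMMA layer. Simulations of PS-wetting floors also point to little or no residue.

I will therefore keep the brief oxygen step, timed as brush thickness divided by the in-hole etch rate, with our normal overetch. Extending it for a thick plug would only consume PS mask. The batch can go ahead as written, followed by the routine post-etch inspection.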